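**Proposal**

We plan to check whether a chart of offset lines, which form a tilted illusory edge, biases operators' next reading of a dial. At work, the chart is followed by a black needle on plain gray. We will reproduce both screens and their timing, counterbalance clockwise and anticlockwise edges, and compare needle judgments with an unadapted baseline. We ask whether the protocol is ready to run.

**Review**

A habitual leaning toward one response would be the usual objection, but baseline subtraction and opposite tilts deal with it. More interesting is the switch of surroundings between adaptation and test, which tends to reduce aftereffects, possibly because adaptation is context-specific. Going from inducing lines to gray can hide transfer, and studies of shared contour mechanisms therefore need test backgrounds resembling the inducers.

That reduction misleads only when the conclusion reaches beyond the displays tested. These operators really do read a needle on gray, so any weakening also occurs at work and belongs in the answer.

Run the protocol as written, with the gray dial. Subtract baseline from adapted subjective vertical for each edge direction, and report the shift and its confidence interval as the reading bias for these screens.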